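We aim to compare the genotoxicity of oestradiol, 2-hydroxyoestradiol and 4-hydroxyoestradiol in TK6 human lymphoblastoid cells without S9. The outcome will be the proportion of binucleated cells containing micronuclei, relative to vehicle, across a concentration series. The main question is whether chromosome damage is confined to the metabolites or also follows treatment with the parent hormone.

The parent's classification will require a 48-hour exposure covering 40–60 µM, followed by 23 hours in cytochalasin B (4.5 µg/ml). Oestradiol is positive from 40 µM on that schedule, while 4-hour and 23-hour exposures make it look inactive. Relative population doubling in companion cultures lacking cytochalasin B must exceed about 50%.

All three compounds will receive the standard exposures. Whether the metabolites also act late is an open question, so extending them will need a specific reason. Comparisons will use matching schedules, and we will not describe damage as metabolite-specific on the strength of oestradiol's shorter exposures.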